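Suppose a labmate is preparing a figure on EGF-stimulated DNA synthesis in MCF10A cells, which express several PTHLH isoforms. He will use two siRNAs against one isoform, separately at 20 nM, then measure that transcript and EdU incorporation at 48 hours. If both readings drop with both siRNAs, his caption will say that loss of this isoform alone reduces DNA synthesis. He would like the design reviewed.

The caption could give one transcript credit for another's effect. In MCF10A cells, PTHLH isoforms lacking an siRNA's target sequence can still increase or decrease after transfection. They typically move less than the target, but the word "alone" assumes that they do not move at all. Agreement in EdU labeling does not test that assumption, and two siRNAs can share a phenotype that further ones fail to give.

The essential revision is to quantify all expressed PTHLH isoforms and a shared region under each siRNA. He should keep to 20 nM and 48 hours, include mock and non-targeting samples, and run three technical replicates from each of three independent transfections.

Should both siRNAs shift the siblings similarly, a response to target loss is plausible, and rescue or depletion without RNAi is worth trying. Should they disagree, off-target activity is the suspect, and a lower dose or seed-matched controls are first things to try.

He should hold the caption until those readings are in. With steady siblings, he can claim selective mRNA knockdown under these conditions. With equally depleted siblings, he should describe whole-gene knockdown. With a rise or a lesser fall, he should report the skewed ratio and say that the siblings may contribute.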